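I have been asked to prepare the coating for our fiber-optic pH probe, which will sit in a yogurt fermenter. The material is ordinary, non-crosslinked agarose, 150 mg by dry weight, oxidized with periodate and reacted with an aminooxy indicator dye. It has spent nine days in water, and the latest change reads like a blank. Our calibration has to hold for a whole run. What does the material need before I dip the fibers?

That blank proves little. Agarose can retain unbound dye through weeks of washing, and leakage would shift my calibration. Working shielded from light, I'll rinse with water, acetone and DMSO, dissolve everything in 20 mL DMSO, and add acetone until precipitation stops. The filtered solid gets a night in 200 mL acetone, then rinsing and drying.

I'll recast some and photobleach several 10 µm spots, watching each for 500 seconds and one for 1–2 hours. Bound dye cannot refill them, so they should stay dark. If they brighten, I'll purify again before coating anything.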